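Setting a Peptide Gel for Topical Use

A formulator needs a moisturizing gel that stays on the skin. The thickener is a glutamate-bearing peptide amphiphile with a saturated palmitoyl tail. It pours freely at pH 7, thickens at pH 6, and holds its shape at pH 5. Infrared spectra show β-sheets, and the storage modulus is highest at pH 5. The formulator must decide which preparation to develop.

Develop the pH 5 gel. Acid reduces repulsion between carboxylates, allowing the fibers to form a network.

Choosing by gelation can mislead when an amphiphile contains a diacetylene that must later photopolymerize. That reaction appears to require a specific packing, so a neutral liquid may outperform an acidified gel, and pH must be chosen from polymer absorbance. A palmitoyl tail has no such reactive group. Here the physical network is the finished product, and its modulus directly measures what is wanted. Confirm that modulus at skin temperature and proceed.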